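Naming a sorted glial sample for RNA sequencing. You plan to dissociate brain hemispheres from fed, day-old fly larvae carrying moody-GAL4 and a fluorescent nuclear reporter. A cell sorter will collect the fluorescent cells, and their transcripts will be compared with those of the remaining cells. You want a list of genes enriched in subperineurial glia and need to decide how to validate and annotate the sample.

The usual check is to rerun some sorted cells and, if nearly all are fluorescent, call the sample pure subperineurial glia. This verifies only fluorescence. The driver labels most subperineurial glia in these hemispheres, but almost half of neuropil glia carry the label too, and a reporter gate collects both. An enriched transcript could come from either.

**Check.** Set aside intact brains of the same genotype, age, diet and rearing temperature, because dissociation destroys positional information. Stain for Repo and image about ten hemispheres. Without consulting the reporter, classify each glial nucleus by its morphology and its place at the surface, among cell bodies or beside the neuropil. Calculate the labeled proportion of every subtype, then divide labeled subperineurial nuclei by all labeled nuclei. Expect around 15 labeled neuropil cells per hemisphere.

**Action.** Keep the subperineurial annotation only if labeling in your stock is restricted to those cells. Otherwise, annotate the library as "moody-GAL4-positive cells, including subperineurial and neuropil glia," and assign the gene list to that mixture.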